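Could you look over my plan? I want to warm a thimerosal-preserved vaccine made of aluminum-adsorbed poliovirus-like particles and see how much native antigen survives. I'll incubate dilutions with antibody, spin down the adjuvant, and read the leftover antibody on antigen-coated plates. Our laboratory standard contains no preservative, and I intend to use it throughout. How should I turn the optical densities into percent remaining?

Hold off on that standard. With type 1 and type 3 particles on aluminum phosphate, 0.005% thimerosal lowers maximum optical density and changes the slope even without heat. Less signal reads as more antigen, so my worry is that you'd overstate survival.

Spend one plate on antibody with dilutions of antigen-free placebo and unheated vaccine at 100% and 50% antigen, each with and without thimerosal. Compare plateaus and slopes. A lower placebo signal means assay interference. If only antigen-containing wells change, I'd suspect the particles and investigate damage.

For interference, my first try would be an unheated 4 °C reference of your exact formulation, diluted alongside the samples. Fit a four-parameter logistic curve, fix its plateaus and slope for the samples, and calculate 100 × reference EC50/sample EC50, where EC50 is the nominal concentration at the curve's midpoint. That reference hides any damage it already carries, so also run a preservative-free arm with its own reference.

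Adopt this if the known samples give 80–120% recovery with a relative standard deviation of at most 20%. Otherwise, try removing or equalizing thimerosal.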